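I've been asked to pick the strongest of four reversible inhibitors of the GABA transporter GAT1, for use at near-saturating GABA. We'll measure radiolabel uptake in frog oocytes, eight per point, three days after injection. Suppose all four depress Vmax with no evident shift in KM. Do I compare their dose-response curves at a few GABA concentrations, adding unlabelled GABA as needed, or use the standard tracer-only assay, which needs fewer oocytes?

The cheaper route ranks compounds on a resting target and then puts the winner to work on an active one. Activity crowds a carrier into the state preceding its slowest transition. Compounds that favour this state gain ground as substrate increases, while indifferent ones stay where they were.

For the serotonin transporter, the crowded state faces inward and the gain can be around threefold. GAT1 couples to ions differently, so I can't assume the same bottleneck or size of effect. But if GABA enriches a state that just one candidate prefers, the tracer assay would undersell that candidate, and I might discard the best of the four.

Their shared kinetic pattern wouldn't protect me. Depressed Vmax without an evident KM shift leaves room for substrate-dependent potency, because the small signals from inhibited oocytes constrain KM poorly. I'll take the first route, with full curves at about 0.05, 1 and 5 times KM, raising the top level to our working concentration if necessary. Each comparison will use one batch of oocytes, equal preincubations and linear uptake. For each compound, I'll put a confidence interval on the ratio of low-GABA to high-GABA IC50, and reserve "pure noncompetitive" for a ratio pinned near 1. I'll pick the winner from the high-GABA curves.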